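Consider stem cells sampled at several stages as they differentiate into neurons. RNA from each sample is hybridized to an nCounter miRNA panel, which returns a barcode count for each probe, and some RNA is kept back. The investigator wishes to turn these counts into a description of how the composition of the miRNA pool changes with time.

Above background, a count is roughly C = kN, where N is abundance and k is the probe's response. Count shares equal molecular shares only if probes respond alike. When k is nearly zero for a species with share f, the total shrinks to 1 − f of its proper size, inflating all other shares by 1/(1 − f). Rescaling cannot undo this.

The human v1 panel can miss miR-124 even when it dominates neurons. Since failure and absence look identical in counts, qPCR targets must also come from biological expectation.

With doubling each cycle and similar reverse-transcription efficiencies, N is proportional to 2^(−Cq). For a target t and an anchor a, measured well on both platforms in the same RNA:

Nₜ/Nₐ = 2^(Cqₐ − Cqₜ).

A probe responding like the anchor's would therefore give:

Cₜ = Cₐ × 2^(Cqₐ − Cqₜ).

This holds within each sample, so anchors may change over time. Average over at least two, substitute the labeled estimate, and recompute totals and shares.

Evidence for the miR-124 gap is narrow. Synthetic RNA can both test the probe and calibrate these otherwise approximate estimates.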